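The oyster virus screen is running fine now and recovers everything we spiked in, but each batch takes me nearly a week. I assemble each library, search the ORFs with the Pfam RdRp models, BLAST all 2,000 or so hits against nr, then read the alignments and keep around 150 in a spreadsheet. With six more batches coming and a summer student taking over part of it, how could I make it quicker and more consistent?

I would replace the full nr BLAST with a staged search and script the easy decisions, so that you only read the doubtful alignments. Leave the assembly alone, but tally your rejects by Pfam model. The alignments behind PF05919 and PF00680 have included reverse transcriptase (RT) relatives, so oyster retroelements may pass even strict E-value and coverage cutoffs.

If RT hits to those two make up much of your workload, build a tree from each source alignment and, where both groups occur, make separate RdRp and RT profiles. Score hits against both before any BLAST, keeping those with a higher RdRp bit score and flagging near ties for review.

Next, pool each batch's hits and cluster them at about 95% amino acid identity with CD-HIT or MMseqs2, keeping the membership list so that you can trace them to libraries. Match the representatives against everything you have already judged, including rejects, and let near-identical, well-covered matches inherit the earlier decision.

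Search the remainder with DIAMOND in very-sensitive mode against a small database of viral proteins, oyster proteins and retroelement proteins. The nonviral entries matter because they give false positives somewhere better to match. Send only the likely viruses and unresolved sequences to nr. If you have a cluster with room for it, a single DIAMOND run against all of nr is a simpler alternative.

Have the script sort candidates into accept, reject and review. As a starting point, accept those with an HMM E-value below 1e-10, at least 70% profile coverage, a viral RdRp as the best DIAMOND match and no strong RT match. Reject those with a clearly stronger match to a characterised cellular or retroelement protein. Review everything else, including sequences with no match, since divergent viruses end up there. Palmscan can help by checking the catalytic motifs and flagging RT-like cores automatically.

Your existing spreadsheet is the ideal test set. Tune the rules on one finished batch, check them on another if you have one, and confirm that the spikes and your 150 or so keepers all land in accept or review, and known RTs in reject. Spikes alone are usually too easy a test.

Wrap it in one command with fixed database versions, producing a table of evidence and reasons. Give the student a one-page guide with examples, score the same 50 candidates independently and discuss disagreements. After that, you need only see their uncertain calls and about 20 random rejects per batch.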